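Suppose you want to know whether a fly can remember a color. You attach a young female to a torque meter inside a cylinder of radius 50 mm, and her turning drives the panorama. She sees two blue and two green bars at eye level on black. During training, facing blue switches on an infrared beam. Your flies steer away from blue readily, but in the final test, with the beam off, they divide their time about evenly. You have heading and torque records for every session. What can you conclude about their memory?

On a black background, the memory a tethered fly shows depends on where the patterns fall on her retina. Colored bars at or below the eye's equator can give almost none, while the same bars about 20° above it are remembered. We don't know the mechanism. So you can conclude very little yet. Eye level seems sensible because the ommatidia are densest there, but flies can discriminate those bars, dodge the heat, and still fail the test. Neither check validates your layout.

First, and most importantly, raise the bar centers to +20°. Use four alternating bars, 40° wide, 20° high and 90° apart. Height above the eye is radius times the tangent of elevation, so your edges belong at 8.8 and 28.9 mm.

Second, measure and level every head under a scaled eyepiece, holding the clamp as it sits in the rig. Frontal retinal elevation is roughly pattern elevation minus upward head pitch, so a head tipped up 20° cancels your correction. Tipping heads down is only a partial substitute for raising the bars, because lateral images barely move.

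Third, check the angle, since it may differ with strain and apparatus. Pilot −20° to +30° in 10° steps with separate flies. Score the heat-off test as safe time minus punished time, divided by total time. Compare elevations with a Kruskal-Wallis test and confirm your choice in fresh flies.

If memory stays weak, recheck the geometry and try two diagnostics. Fourier-transform the pretraining heading histogram and calculate 2 × A180/(A120 + A72), where each A is the amplitude at that angular period. A value near one suggests no spontaneous pattern preference. Then low-pass filter training torque at 6 Hz and count spikes more than three standard deviations from zero. Subtract the safe-quadrant spike rate from the punished-quadrant rate and divide by the overall rate. On black, this index tends to peak where memory does.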